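In live-cell bystander BRET binding assays, blocking internalization with dominant-negative dynamin does not make it safe to read every signal change as simple competition at a fixed receptor pool. In cultured cells overexpressing β2-adrenergic receptors, low concentrations of the inverse agonist ICI118,551 raise the signal after 2 hours at room temperature, despite dominant-negative dynamin. Simple competition can only lower tracer binding.

For this receptor, incubate on ice. This restores a regular one-site competition curve, with an ICI118,551 IC50 near 10 nM.

Transfect 80,000 cells per well in suspension in a white 96-well plate, using 0.2 μg receptor, 0.01 μg membrane-targeted Gaussia luciferase (GLuc-PM) and 0.05 μg dynamin2A-K44A DNA per well. The next day, wash into modified Krebs–Ringer medium at pH 7.4. Add 300 nM BODIPY FL-(S)-propranolol and the competitor series, including tracer-only and tracer-free wells. Incubate for 2 hours on ice, add 5 μM native coelenterazine, and read at 27 °C through 480/20 and 530/20 nm filters. Express the change in the 530/480 ratio as a percentage of the tracer-only change, and fit a one-site competition curve.

Bystander BRET depends on acceptor density near the donor, so one possible explanation for the rise is that the inverse agonist brings more receptor to the surface. It could instead free tracer from intracellular sites or shift receptors toward the luciferase. Cold could suppress any of these, so the advice does not depend on which is right. Cold also alters binding rates and affinity, so treat the IC50 as specific to these conditions.

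For a different system, run the same series at both temperatures, including low competitor concentrations. If only the warm curve rises above its tracer-only signal, use ice.

The rise is established for this receptor, tracer and competitor in HEK 293T cells. Room temperature remains usable for angiotensin AT1 and AT2, α1A-adrenergic, EGF and transferrin receptors with the ligands tried so far. Other ligands, other cell types, endogenous receptors, shorter incubations and 37 °C are untested, so assume neither that they show the rise nor that they escape it. By default, run the 2-hour incubation for β2-adrenergic competition binding on ice.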